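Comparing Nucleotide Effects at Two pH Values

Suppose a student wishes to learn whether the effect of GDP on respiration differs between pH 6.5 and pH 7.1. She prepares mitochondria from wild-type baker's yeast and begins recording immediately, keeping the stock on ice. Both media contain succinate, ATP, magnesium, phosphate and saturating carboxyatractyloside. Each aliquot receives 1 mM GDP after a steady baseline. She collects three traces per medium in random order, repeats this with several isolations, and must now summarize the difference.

Before combining repeated traces, consider whether the aliquots were equivalent. In fresh, phosphorylating yeast mitochondria, they may not be. Nucleoside diphosphate kinase uses GDP and ATP to generate ADP, and the resulting rise in respiration can be about five times larger in the day's first trace than in subsequent ones. Such experiments require a separate report of that trace and a verified plateau before any comparison, since shuffling the order cannot remove a single large response.

Here, however, both media contain carboxyatractyloside. It blocks the carrier that brings ADP into the matrix, so the stimulation responsible for the order effect cannot occur. GDP may instead lower respiration by roughly 10–15%.

The student should therefore use the standard analysis and include every trace. She expresses each change after GDP as a percentage of that trace's baseline and averages the three values for each medium. She then takes the difference between media within each isolation and reports the mean difference with its confidence interval, counting isolations as the independent replicates. Her randomization is adequate protection against gradual aging.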